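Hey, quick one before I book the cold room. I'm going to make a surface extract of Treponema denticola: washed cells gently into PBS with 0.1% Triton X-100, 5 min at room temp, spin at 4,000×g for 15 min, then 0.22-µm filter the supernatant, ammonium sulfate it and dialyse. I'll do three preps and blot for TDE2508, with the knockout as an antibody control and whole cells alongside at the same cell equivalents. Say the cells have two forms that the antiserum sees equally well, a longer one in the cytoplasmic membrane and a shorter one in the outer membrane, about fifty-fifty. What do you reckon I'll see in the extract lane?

Let's imagine we get a misleading lane even though the knockout is blank and the whole cells show a good doublet. Those controls establish band identity, but neither tells us which membrane we extracted.

The obvious suspect is Triton reaching the cytoplasmic membrane. At 0.1% we are several times above its critical micelle concentration, so that is possible. But a spirochaete's outer membrane is unusually fragile and loosely attached, and brief, dilute Triton characteristically strips it while leaving the protoplasmic cylinder largely intact. Starting from fifty-fifty, we would need to extract the two membranes about equally well to get an equal doublet. If, for illustration, we release 60% of the outer form and 5% of the inner, we get twelve to one. Five gentle minutes favours that sort of selectivity, although the spin adds some contact time.

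Could we instead carry over the cylinders themselves? These thin cells pellet imperfectly at 4,000×g, and some treponemes can pass fine filters. Still, a sizeable fraction would have to escape both steps to produce a strong upper band, and spinning plus filtration should leave only traces.

So we should see mainly the shorter, outer-membrane form in the extract, with the longer form faint or absent, against two roughly equal bands in whole cells and neither in the knockout. At equal cell equivalents, the short band will probably be weaker than its whole-cell counterpart, because extraction, precipitation and dialysis all lose some protein. Go ahead and book the cold room.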